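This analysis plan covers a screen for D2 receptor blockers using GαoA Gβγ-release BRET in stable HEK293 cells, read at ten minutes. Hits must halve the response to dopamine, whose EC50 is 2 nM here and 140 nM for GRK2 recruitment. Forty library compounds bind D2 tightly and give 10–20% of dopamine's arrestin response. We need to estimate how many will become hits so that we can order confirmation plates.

We will budget for essentially none. Dopamine's seventyfold potency shift indicates enough spare receptors for weak agonists to saturate the sensor. These compounds should therefore reach 95–100% alone, even if inactive in cAMP assays, and displacing dopamine will barely lower the signal.

We will rank efficacy by arrestin recruitment and assess bias by comparing operational-model transduction coefficients, log(τ/KA), between pathways after subtracting dopamine's values. Because laboratories report mixed results, the operator should test aripiprazole before ordering. If this weak agonist matches dopamine's maximum, we will move the screen to arrestin.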